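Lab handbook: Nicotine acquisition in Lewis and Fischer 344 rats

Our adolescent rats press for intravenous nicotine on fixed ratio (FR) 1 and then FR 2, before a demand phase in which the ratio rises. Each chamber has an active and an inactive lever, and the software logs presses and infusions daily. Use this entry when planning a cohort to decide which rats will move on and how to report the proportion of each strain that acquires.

The usual practice of dropping every FR 2 failure can exaggerate a strain difference, because some rats take substantial nicotine before they favor the active lever. Prespecify these steps instead.

1. Run concurrent saline rats of each strain with identical cues and schedules, since rats earn infusions even without drug.
2. From session three, score rolling three-session means. Require active presses at least twice inactive presses, and infusions above the saline upper 95% confidence limit, mean + t × SD/√n (n controls, n − 1 degrees of freedom).
3. After FR 2, exclude failed catheters, because drug delivery is uncertain.
4. **Advance rats passing both criteria and those failing only lever preference.** Preference may emerge once infusions cost more.
5. Count those reaching 2:1 in a preset escalation window as late acquirers, and keep their demand data. Do not retest intake, which falls with price. Low takers and rats that never discriminate are non-acquirers.
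6. Report acquisition after FR 1, after FR 2, and with late acquirers, so that delay is visible. Evidence for this rule is limited, so compare demand with and without them.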